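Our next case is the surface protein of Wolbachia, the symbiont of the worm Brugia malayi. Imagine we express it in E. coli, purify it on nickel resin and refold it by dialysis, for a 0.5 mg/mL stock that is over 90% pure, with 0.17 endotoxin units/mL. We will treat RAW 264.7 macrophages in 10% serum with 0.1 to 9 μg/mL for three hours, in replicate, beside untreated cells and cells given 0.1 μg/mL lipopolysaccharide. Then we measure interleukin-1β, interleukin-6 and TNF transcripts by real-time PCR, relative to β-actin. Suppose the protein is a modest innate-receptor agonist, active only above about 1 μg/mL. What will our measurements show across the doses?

The detail we notice first is the endotoxin, because our protein comes from E. coli, and lipopolysaccharide induces all three of these transcripts in macrophages. We therefore work out how much reaches the cells. Our highest dose, 9 μg/mL, is about a 56-fold dilution of the stock, leaving 0.003 endotoxin units/mL. At roughly 0.1 ng per unit, that is about 0.3 pg/mL, some 300,000 times less than our positive control. Even in serum, RAW 264.7 cells generally need roughly tens to hundreds of pg/mL for a clear response. The carryover is too small to shape our results, and we can read the dose response as the protein's.

At 0.1 μg/mL and up to about 1 μg/mL, we will find interleukin-1β, interleukin-6 and TNF transcripts close to untreated levels after normalising to β-actin. Above that threshold, all three should rise with dose, with the largest response at 9 μg/mL, though we may not reach a plateau. Three hours is long enough for each to accumulate. Their fold changes need not match, and TNF may show the smallest because these cells already express it appreciably at rest.

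Lipopolysaccharide at 0.1 μg/mL will induce all three strongly, probably well beyond our highest protein dose. Beside it, we will see a curve that is flat at low doses and then climbs modestly, as we expect of a weak agonist.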